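Dear student,

A hurried reader takes RepeatMasker's total for all the repetitive DNA in a genome. Yet the program looks for scattered elements and short repeating units, and can pass over huge arrays of longer units laid end to end. What a search isn't built to find is easily mistaken for what isn't there. This brings me to your plan.

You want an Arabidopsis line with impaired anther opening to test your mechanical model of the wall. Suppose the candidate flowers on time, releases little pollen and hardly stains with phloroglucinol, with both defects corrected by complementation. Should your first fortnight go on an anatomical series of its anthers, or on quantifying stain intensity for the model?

Your choice of line also depends on a narrow search, which will understate anything present in another form. The dye picks out coniferaldehyde residues much as the software picks out familiar repeats. You might thus give your model too little lignin and fit it to an imaginary mechanical failure. Complementation allows that, since a gene can have two independent effects.

Do the anatomy. Though evidence is slight, anthers with hardly any staining can retain lignin autofluorescence, probably through a compositional change, and open normally around aborted pollen. Unlike the genome problem, yours needs more than a corrected total. Besides imaging autofluorescence, section stages 11 to 13 and Alexander-stain intact anthers, using three plants each of candidate and wild type. Adopt the line only if opening fails or lags with pollen inside.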